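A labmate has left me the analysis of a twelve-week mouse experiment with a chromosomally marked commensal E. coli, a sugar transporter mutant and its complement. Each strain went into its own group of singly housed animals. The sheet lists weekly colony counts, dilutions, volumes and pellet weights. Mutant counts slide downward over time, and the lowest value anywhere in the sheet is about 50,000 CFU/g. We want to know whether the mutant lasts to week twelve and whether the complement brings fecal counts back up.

Even the lowest count is about 50,000 CFU/g, so every mouse was clearly positive at every sampling. I would worry about fecal data if a group had dropped below detection and we were calling it cleared. Bacteria can stay in the intestine through long runs of blank plates, and settling that takes separate segment cultures at necropsy. Here there are no negatives to interpret, and nobody is asking where in the gut the strains live. The ordinary fecal analysis answers both questions.

I will start by checking the conversions. CFU/g is colonies × dilution factor × suspension volume ÷ (plated volume × pellet mass). Substituting a single colony gives the detection limit to state in the legend.

Next I will take logarithms and plot every mouse over time, with group medians laid on top. That will show whether the mutant is leveling off or still falling. The mouse is my unit of replication, so I will not pool its weekly samples as independent observations.

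Then I will report the fraction positive at week twelve, which is all animals in all groups. Continued recovery at these levels means the mutant lasted through the experiment, although I cannot say what would happen later.

After that I will compare week-twelve loads with a Kruskal–Wallis test, followed by Dunn's comparisons adjusted for multiple testing. Mutant against wild type measures the defect, complement against mutant measures the improvement, and complement against wild type shows any remaining gap. I will give fold differences with their uncertainty, because a nonsignificant gap does not prove that two strains are equivalent.

Finally, I will word the findings as persistence through week twelve and the degree to which fecal load was restored. No extra sampling is needed for either statement.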